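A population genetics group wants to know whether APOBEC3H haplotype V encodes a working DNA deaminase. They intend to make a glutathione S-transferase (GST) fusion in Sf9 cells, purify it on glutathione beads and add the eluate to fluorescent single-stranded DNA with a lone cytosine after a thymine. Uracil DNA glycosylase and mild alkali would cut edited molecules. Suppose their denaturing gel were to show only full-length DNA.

**1. What would be wrong with recording "inactive"?**

It could blame the haplotype for a failure of the preparation. GST-tagged haplotype I from Sf9 cells works on beads but has no detectable activity once eluted. Whether haplotype V shares that behavior is an open question, but if so, this design would miss a working enzyme.

**2. How should they test it?**

They should split a fresh batch, elute half and match enzyme amounts on a stained gel, improving recovery if necessary. Both halves then go into identical buffer with 100 nM DNA for two hours at 37°C. Inactive-mutant beads reveal contamination, and uracil-containing DNA verifies detection. They should work promptly, since bound haplotype I fades at 4°C.

**3. "Does anybody actually know why haplotype I stops working?"**

The cause hasn't been pinned down. It could be as ordinary as scant protein or an inhibitory buffer. The group can decide regardless. If both halves fail, they should troubleshoot the buffer, preparation and detection. If the eluate works, they should use it, and if only the beads work, they should use fresh beads.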